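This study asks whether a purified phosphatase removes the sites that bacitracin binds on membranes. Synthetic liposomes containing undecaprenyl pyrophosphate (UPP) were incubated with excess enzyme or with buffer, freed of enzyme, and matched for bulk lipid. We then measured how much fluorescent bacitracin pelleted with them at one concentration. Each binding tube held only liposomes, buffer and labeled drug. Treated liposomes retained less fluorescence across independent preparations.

A hasty verdict of "inconclusive" would discard a valid measurement. That verdict fits living reporters, where overproducing a target-consuming enzyme can dampen signaling generally, so a drug-specific shift in half-maximal dose is needed. These tubes contain no cells or signaling pathway, and fluorescence measures bound drug directly.

We will subtract background from UPP-free liposomes, calculate treated-to-buffer ratios for each preparation, and report their mean and confidence interval as remaining binding. Cellular findings vary between laboratories, so anyone extending this result to cells should check it there.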